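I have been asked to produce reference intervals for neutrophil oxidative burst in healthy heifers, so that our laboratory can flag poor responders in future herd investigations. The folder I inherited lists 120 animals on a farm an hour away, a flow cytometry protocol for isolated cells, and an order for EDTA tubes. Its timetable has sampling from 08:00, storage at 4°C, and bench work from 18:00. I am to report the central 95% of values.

Before thinking about percentiles, I need to ask what those values would represent. The first tubes would sit for ten hours. Chilled neutrophils keep entering apoptosis, with roughly a fifth dead or dying by six hours, and burst falls from about then. My lower limit would probably be too low, so a poor responder tested fresh could look normal. Ordering ACD would not help.

I therefore need isolation under way by 11:00. From 180 minutes I subtract 60 for driving, 20 for packing and handover, and 25 for mishaps, leaving 75 for bleeding. That means small batches over many mornings, with a driver booked and every delay logged.

Three hours is only a working limit on slim evidence. I will check paired tubes, one immediate and one at my longest delay, and count the preparations in which at least 80% of marker-identified neutrophils are negative for both annexin V and propidium iodide.

Then I can plot burst against delay and calculate the 2.5th and 97.5th percentiles. I will state that future samples need the same deadline and assay glucose.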